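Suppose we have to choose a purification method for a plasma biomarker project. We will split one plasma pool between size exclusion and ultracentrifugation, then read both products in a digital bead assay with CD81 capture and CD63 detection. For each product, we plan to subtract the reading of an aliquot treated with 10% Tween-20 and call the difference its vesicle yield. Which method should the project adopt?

That subtraction assumes Tween-20 removes vesicle signal. It can raise it instead, making a good preparation's yield look negative. The evidence is limited to one plasma vesicle standard, so check both products. Compare untreated, Tween-treated and sonicated aliquots, matching detergent across samples, blanks and calibrators. Cooled sonication, starting at 20 minutes, can bring the signal near background, but it counts as a control only if CD81 and CD63 each remain detectable separately. Rank the purification methods only after a control removes the signal and spares both antigens in both products.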